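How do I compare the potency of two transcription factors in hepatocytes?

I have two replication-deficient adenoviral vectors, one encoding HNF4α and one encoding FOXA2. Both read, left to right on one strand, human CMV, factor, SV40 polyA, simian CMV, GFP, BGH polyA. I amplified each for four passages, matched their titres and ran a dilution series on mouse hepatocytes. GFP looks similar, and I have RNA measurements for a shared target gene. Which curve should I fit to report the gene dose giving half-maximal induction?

First measure how much of each stock still carries its transcription factor, because that sets your dose axis. Your two promoters can recombine during amplification despite being only about 61% identical. The factor lies between them and can be almost gone in three passages. GFP and titre survive this deletion, and a correct plasmid sequence cannot exclude it. An apparent potency difference could simply reflect unequal losses.

Extract DNA from the purified lots that went onto the hepatocytes. Run quantitative or digital PCR for the factor and a backbone target, with each parental plasmid as a reference, and calculate:

R = (factor/backbone in virus) / (factor/backbone in plasmid).

Next, confirm the structure. Sketch the shortened genome, in which a single hybrid promoter drives GFP. Pick digests that tell it from the full genome, with one cutting out the factor separately. Run viral DNA next to plasmid, and look for extra bands and fading of the factor fragment against the backbone fragments.

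If R is near one and the patterns agree, fit a four-parameter logistic curve against vector genomes per cell multiplied by R. Bear in mind that R is only a ceiling on the intact fraction.

If much has been lost, remake the vectors and repeat the series. Keep human CMV on the factor, put GFP under human EF1α, and retain the different polyA signals. Unrelated promoters are worth some loss of brightness. Should you need CMV on both, you can titrate a mixture of separate factor and GFP vectors, provided that every cell need not receive both.

The evidence on this promoter pair is too limited to predict your losses, and they may differ between inserts. Test each stock, including the replacements, and until then allow that most of your present genomes may lack the factor.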